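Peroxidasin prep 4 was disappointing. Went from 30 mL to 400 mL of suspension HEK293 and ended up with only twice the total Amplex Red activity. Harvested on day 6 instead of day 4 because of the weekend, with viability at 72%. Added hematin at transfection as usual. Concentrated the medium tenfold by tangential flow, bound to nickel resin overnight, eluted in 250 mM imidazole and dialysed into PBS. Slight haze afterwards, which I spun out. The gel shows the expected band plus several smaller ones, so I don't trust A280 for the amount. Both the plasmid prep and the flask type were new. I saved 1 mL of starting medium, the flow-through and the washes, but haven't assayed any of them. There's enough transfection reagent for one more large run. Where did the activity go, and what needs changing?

My best bet is that much of it went through the nickel resin, with poor expression at scale a close second. You recovered about 15% of your usual yield per millilitre, so assay the saved fractions before using that reagent.

Run starting medium, flow-through, washes and final product in Amplex Red, at two dilutions with minus-peroxide controls, and calculate total activity in each. Buffer-exchange them first and process fresh medium plus hematin as a blank, since both interfere. Blot them with anti-tag and, ideally, anti-peroxidasin.

Activity in the flow-through or washes means capture failed. Medium components can strip nickel, especially overnight, and concentration doesn't remove them. Exchange into 20 mM phosphate, 300 mM NaCl, 10 mM imidazole, pH 8, and rebind to fresh resin for two hours, which may rescue this prep. If the enzyme has lost its tag, try ion exchange instead. Proprotein convertases clip peroxidasin near its C-terminus, removing any tag there while leaving it active. The late harvest could have added proteolysis, though your smaller bands may just be host proteins.

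Weak starting medium points to the culture. Compare old and new plasmid at 30 mL, if you can spare the reagent, and check untransfected growth in the new flask, vented and no more than a third full.

If the medium was good and little escaped capture, suspect losses on the filter or precipitation during dialysis. Blot the haze pellet and boiled resin if you still have them, though slight haze alone is weak evidence of a major loss.

For the last run, use proven plasmid and the usual hematin, and harvest on day 4, ideally above 85% viability. Add EDTA-free protease inhibitors, diafilter into binding buffer, flush the membrane and keep 300 mM NaCl in the dialysis. If the culture problem remains unresolved, split the 400 mL across flasks of the old type at their usual fill.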